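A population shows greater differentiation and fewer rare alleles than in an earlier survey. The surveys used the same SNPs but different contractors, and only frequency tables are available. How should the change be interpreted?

Treat the change as unconfirmed, with a difference between contractors as the leading explanation. Drift after a population decline can remove rare alleles and increase differentiation, but so can the way genotypes are measured. Because contractor and survey date changed together, frequency tables alone usually can't separate the two.

Ask each contractor whether samples were typed individually or pooled, how many were successfully scored, and which calling and frequency filters were used. Pooling, missed rare heterozygotes and minor allele thresholds can all turn low frequencies into zeros. Pools run on arrays can also inflate Fst despite good calibration, so if they were used, have some samples typed both ways and compare Fst against the same population. Sampling is the next suspect, since fewer individuals, a group of relatives or a different collection site can give the same pattern.

Meanwhile, match allele and strand coding, check that missing values weren't entered as zeros, and plot new frequencies against old. An abrupt loss below a value such as 2 or 5%, with common alleles barely moving, suggests a threshold or a pool's detection limit. Points on the opposite diagonal indicate swapped alleles. Real drift should also move common alleles in both directions by more than sampling predicts. If other populations appear in both surveys, check those too, because the same shift in all of them strongly suggests a method effect.

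Next, recalculate differentiation with one estimator, the same comparison populations and a correction for sample size, using SNPs with minor allele frequency above about 10% in the earlier survey. If the increase disappears, there is little support for biological change. You can also estimate rare allele losses from sampling alone: an allele at 2% is missed about 36% of the time in 25 diploid individuals, but only 2% of the time in 100.

The best resolution is to type 30 to 50 archived samples from each survey individually, mixed across plates in one laboratory. Failing that, type a fresh sample using the earlier method. If neither is possible, report an apparent change confounded with method, and don't infer a bottleneck or isolation without independent evidence.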